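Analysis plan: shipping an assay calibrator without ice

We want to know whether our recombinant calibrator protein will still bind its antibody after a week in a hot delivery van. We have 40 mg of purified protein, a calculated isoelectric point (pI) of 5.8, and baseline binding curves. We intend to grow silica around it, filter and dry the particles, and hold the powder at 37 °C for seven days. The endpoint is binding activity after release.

The natural first choice is the standard buffer, 50 mM Tris at pH 7. With this acidic protein, it may leave essentially no powder to test, and protein that was never captured could be mistaken for protein destroyed by heat. We will therefore start with 50 mM glycine at pH 7.4, without Tris or additives, and monitor the pH. Capture can then be nearly complete.

Because evidence for glycine is narrow, we will first compare it with Tris and Tris plus 20 mM calcium chloride, alongside protein-free blanks. Each 1 mL reaction will contain 1 mg of protein and prehydrolysed tetraethyl orthosilicate at 1:50. After an hour, we will spin at 14,500 × g, wash with water, and calculate capture as 1 − (protein mass in supernatant and wash)/(input mass). This figure decides what we scale up, since precipitate, particularly with magnesium, can hold little protein.

Only after checking released protein against input will we heat powder and untreated solution, comparing binding per milligram with unstressed protein.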